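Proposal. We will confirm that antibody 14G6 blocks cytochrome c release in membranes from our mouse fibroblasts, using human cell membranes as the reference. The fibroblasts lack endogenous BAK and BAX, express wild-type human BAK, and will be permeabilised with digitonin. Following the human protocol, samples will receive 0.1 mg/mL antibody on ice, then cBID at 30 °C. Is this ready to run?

Review. I paused over the use of one protocol for material from two species. Where candidates have different requirements, a common setting shortchanges those it suits least. Soil bacteria, for instance, can look poor at making iron-binding compounds simply because the screening medium offers the wrong carbon source.

For that bias to arise at the binding step, the antibody must face different versions of its target. Mouse BAK would qualify: it binds 14G6 slowly, so after incubation on ice the activator can get there first and produce a false negative. Your fibroblasts, however, carry only human BAK. Both preparations present the same protein, for which cold pre-incubation works.

Go ahead on ice as written, with your usual antibody-free and activator-free samples. Describe any block as inhibition of human BAK in mouse membranes.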